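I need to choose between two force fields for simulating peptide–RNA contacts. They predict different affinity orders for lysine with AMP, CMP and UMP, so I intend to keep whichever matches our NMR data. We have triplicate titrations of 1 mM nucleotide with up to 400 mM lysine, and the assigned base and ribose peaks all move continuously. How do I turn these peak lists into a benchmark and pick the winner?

First establish whether your data support an order at all. Different protons on one nucleotide can yield constants far enough apart that a benchmark built on one peak apiece could reward either force field.

1. Extract a curve for every resolved, nonexchanging proton, noting any regions without a reporter.

2. Fit each to δ = δ₀ + Δδmax·L/(Kd + L), where L is the lysine concentration. Should Kd approach the nucleotide concentration P, use [S − √(S² − 4PL)]/(2P) as the bound fraction, with S = P + L + Kd.

3. Inspect the curvature. Slight or almost linear shifts often give extreme constants, and a straight line supplies only Δδmax/Kd, which cannot be ranked. Check odd curves for pH, metal and referencing effects, especially near the phosphate.

4. Expose unstable fits by refitting several hundred times with new starting values and one random point removed. That scatter is too narrow for error bars, so obtain intervals from your replicates or a bootstrap.

5. Where protons agree, or only the poor curves stray, fit one shared Kd per nucleotide with separate δ₀ and Δδmax values. This lets the larger shifts dominate. Show the individual estimates too. If large, saturating curves have log Kd differences whose intervals exclude zero, or show systematic residuals in the shared fit, report apparent constants for each proton instead.

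6. Rank about 10,000 draws from the bootstrap distributions and count how often each nucleotide or probe takes each place.

7. Redo the ranking without each proton in turn. Mark any pair that changes order as probe-dependent, and record the proton responsible.

Score the force fields only on the pairs that hold. If those pairs don't distinguish them, these data cannot pick a winner. Evidence for this kind of binding is thin and pooling is unvalidated, so confirm the deciding pair with another experimental technique.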